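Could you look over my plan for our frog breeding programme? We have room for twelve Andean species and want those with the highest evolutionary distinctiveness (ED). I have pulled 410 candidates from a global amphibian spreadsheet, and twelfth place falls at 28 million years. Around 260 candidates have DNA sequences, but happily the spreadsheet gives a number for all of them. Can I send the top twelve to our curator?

Hold the list until you know how the unsequenced frogs were scored. Their values were probably imputed, and sorting mixes them with tree-derived values that may be far more reliable. Expect genus or family averages to be some 40% too generous, and scores shared out from relatives to fall short by a third or more. A hybrid can be right on average yet inflate particular groups.

Label every imputed frog, including those well below 28 million years. Then take the best-sampled dated amphibian phylogeny, fix its molecular topology, and sample complete trees with missing species confined to their genus or family. On each tree, calculate ED = Σ(L/n), adding each root-to-tip branch length divided by its number of descendant species. Rank the medians, and only then select Andean frogs.

If that is impractical, rank the tree-derived scores and judge the others separately. A split from the closest living relative older than your cutoff supports admission. Frogs without evidence either way stay unresolved.

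Experience varies among labs, so check your own bias using median log(old/new) for each scoring method.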